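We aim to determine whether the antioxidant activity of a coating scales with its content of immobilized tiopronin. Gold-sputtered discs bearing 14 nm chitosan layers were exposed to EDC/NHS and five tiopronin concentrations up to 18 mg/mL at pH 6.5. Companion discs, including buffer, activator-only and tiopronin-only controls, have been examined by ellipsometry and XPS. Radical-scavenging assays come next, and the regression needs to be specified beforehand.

Eligibility for the regression will depend on coating integrity. Free thiol in excess may dislodge adsorbed chitosan and occupy the gold, so regressing on total sulfur could give stripped discs the greatest leverage.

A condition will be excluded if its dry thickness falls below the buffer control by more than replicate scatter. Increased Au 4f alongside thinning will be recorded as detachment. Gold thiolate at 162 eV will be a further ground for exclusion, but will not be required, because it emerges after damage begins. Excluded conditions will receive no loading estimate, corrected or otherwise, as their sulfur cannot be assigned to chitosan.

For eligible conditions, the predictor will be sulfur atomic percent times the proportion of S 2p area near 164 eV. Tiopronin-only discs will indicate adsorption, and activator-only discs will supply baseline scavenging. If too few distinct loadings remain, we will prepare more concentrations below the onset of thinning.

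The lowest concentration reaching a loading plateau will go forward, provided thickness and thiol survive incubation in the assay medium.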